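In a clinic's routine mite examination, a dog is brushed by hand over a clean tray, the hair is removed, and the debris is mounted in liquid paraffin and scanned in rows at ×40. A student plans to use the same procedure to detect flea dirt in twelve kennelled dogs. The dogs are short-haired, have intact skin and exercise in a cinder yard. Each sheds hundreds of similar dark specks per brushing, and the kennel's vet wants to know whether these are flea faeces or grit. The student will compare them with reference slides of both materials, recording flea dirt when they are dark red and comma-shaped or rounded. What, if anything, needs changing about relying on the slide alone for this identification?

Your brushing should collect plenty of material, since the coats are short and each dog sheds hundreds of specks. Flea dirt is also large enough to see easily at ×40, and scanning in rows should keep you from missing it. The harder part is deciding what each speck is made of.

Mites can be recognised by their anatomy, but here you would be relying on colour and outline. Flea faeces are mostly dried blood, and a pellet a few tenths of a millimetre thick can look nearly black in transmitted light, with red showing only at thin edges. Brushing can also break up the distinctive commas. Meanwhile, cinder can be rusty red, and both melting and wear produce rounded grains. Those overlaps would matter if your answer rested on one or two specks, so consider how much you will actually have to judge from. Each dog gives you hundreds of similar particles, and the vet wants to know what that material is as a whole. If it is flea dirt, you will see red edges and curved or rounded forms again and again, even with some pieces broken or too thick to transmit light. If it is cinder, the bulk will look like your grit reference, and an occasional rusty, rounded grain will not change that impression.

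You also have known examples of both materials to view with the same optics, so you are not depending on a verbal description of colour. Scabs are the other likely mimic, and intact skin makes them an implausible source of so many specks. A slide could let you down when a lone fragment is buried in debris, but these samples are far from that situation.

Nothing needs changing. Mount the debris in liquid paraffin, scan it in rows at ×40 and identify the specks against the two references as planned. Damp paper would also show blood, but you do not need it to answer the vet.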